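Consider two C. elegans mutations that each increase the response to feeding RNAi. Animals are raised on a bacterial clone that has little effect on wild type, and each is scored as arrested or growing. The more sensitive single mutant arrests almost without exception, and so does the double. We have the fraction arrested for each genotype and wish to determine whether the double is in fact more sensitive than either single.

The customary pilot uses 100%, 50%, 25% and 10% RNAi food, but its first step may pass over every useful dose. A simple threshold model shows why.

For density-matched cultures, define the dose as f = RNAi volume / (RNAi volume + vector volume). Suppose each animal arrests when f exceeds its own threshold t. Penetrance is then the fraction of animals with t below f.

Nearly complete arrest at f = 1 says only that most thresholds are below 1. Since the clone barely affects wild type, the mutant's thresholds may not be far below. If most lay between 0.7 and 1, replacing a third of the culture with vector would release almost every animal.

Now suppose the double needs k times less RNAi, so that it behaves at dose f as the single does at kf. For a hypothetical k of 1.3, a dose of 0.67 acts like 0.87, and many doubles arrest while singles grow. A dose of 0.5 acts like 0.65, and both grow. The procedure follows from this.

1. Sample f = 1, 0.85, 0.75, 0.67 and 0.5 with the more sensitive single, and the double if possible.

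2. Select the largest f giving about 5–20% arrest in that single. Enhancement moves penetrance upward, so a midpoint is unnecessary.

3. If the transition falls between two doses, test between them or try the double at the lower one. Go under 0.5 only if arrest remains high.

4. Compare the double and both singles on one plate batch, since steepness magnifies dosing errors. Include vector-only controls and avoid heat, which can itself arrest synMuv B mutants. Readjust if all strains sit at one extreme.

5. Confirm with another weak clone, and infer separate pathways only from null alleles.

The threshold is a likely explanation with sparse support, so the pilot must establish the actual window. A clone that fully affects wild type may have much lower thresholds and merits a wide series.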